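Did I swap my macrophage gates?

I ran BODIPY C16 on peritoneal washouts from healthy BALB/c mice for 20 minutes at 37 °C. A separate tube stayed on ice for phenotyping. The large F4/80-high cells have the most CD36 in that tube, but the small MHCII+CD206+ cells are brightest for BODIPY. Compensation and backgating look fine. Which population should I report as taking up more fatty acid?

Best answer: Report the MHCII+CD206+ cells, provided the difference holds within mice after subtracting each subset's autofluorescence. That is the expected order in naive peritoneum, even though size and cold CD36 suggest the opposite.

Your tubes experienced different temperatures. Twenty minutes at 37 °C is enough for MHCII-high macrophages to display more CD36, so the iced tube may underrepresent what they had during the assay.

To check, split a washout, warm half for 20 minutes, leave half on ice, and stain both identically. Calculate (warm CD36 − warm background)/(cold CD36 − cold background). Values above one suggest an underestimate in the cold. Work this out separately for each gate, or the numerous residents will bury the shift.

For independent support, fix and permeabilize some cells and stain CPT1A for two hours at 4 °C with Fc block. Add 5 nM TMRM to your next uptake run, and look up Cd36 and Pparg transcripts. All should favor the small cells.

Receptor internalization is still only a proposed explanation, and you would need blockade or deletion to call the uptake CD36-dependent.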